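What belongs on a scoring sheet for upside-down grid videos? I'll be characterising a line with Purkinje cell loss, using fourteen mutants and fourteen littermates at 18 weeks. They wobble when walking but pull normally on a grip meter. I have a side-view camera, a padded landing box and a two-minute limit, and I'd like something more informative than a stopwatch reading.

Best answer: You will be turning movements into judgements, so be wary of any that could be either an accident or a display of competence. A cyclist with one hand off the bars is hardly losing control. Giving up a point of support is probably something that good performers can afford and poor ones cannot.

On your videos, that movement will be the back feet coming free. Put it under "slips" and your littermates could emerge as the affected group.

Healthy mice climb about and sometimes hang from their forepaws, while strong but ataxic mice mostly stay attached and halt briefly. Fall times can be nearly identical. My sheet, filled in blind, would have separate columns for hindlimb releases (provisionally good), halts and their summed duration (bad), missed grasps or slips causing a fall (errors), forelimb releases (no assumed direction) and latency.

Try 1 s as the shortest halt, since the average is below 3 s. This pattern comes from a single model, so compare with beam walking within each genotype. If releases go with more missteps in your line, reconsider them as failures.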